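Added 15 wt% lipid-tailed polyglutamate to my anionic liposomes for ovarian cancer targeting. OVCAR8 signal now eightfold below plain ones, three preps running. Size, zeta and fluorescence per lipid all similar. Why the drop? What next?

The coating is most likely shielding your liposomes. Plain ones already bind cells, and densely end-anchored polyglutamate probably forms a hydrated brush that hinders contact much as PEG does, without changing zeta much. Adsorbed on a polycation, the same polymer can increase binding, probably because it lies flatter and presents many side chains together.

1. Titrate 0, 1, 5 and 15 wt%, alongside a PEG-lipid control. Signal falling with coverage supports shielding. Don't go higher, as you risk forming discs or micelles.
2. Remove unincorporated polymer by size exclusion and retest, since free chains or micelles could compete for binding.
3. Compare with and without serum. A shrinking gap suggests the coating blocks protein-mediated uptake.

For targeting, I'd layer your plain liposomes with poly-L-arginine, then untailed poly-L-glutamate, washing and confirming charge reversal each time. Adsorbing it directly onto cationic liposomes is unlikely to help. Compare against plain liposomes, and include a noncancerous line to check selectivity. If layering fails, try folate on a PEG spacer, after confirming receptor expression.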